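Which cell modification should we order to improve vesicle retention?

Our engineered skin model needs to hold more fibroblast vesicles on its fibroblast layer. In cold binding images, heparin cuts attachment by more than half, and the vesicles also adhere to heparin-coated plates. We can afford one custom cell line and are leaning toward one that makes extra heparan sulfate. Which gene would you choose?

Hold the order until you know whether heparan sulfate helps, because extra could make retention worse. Heparin is a more sulfated, stickier molecule, and its effects don't reveal what native chains do. In fibroblasts those chains can get in the way, and clearing them from cells or vesicles can improve attachment roughly twofold or somewhat more.

Test your present cells first. Incubate them for an hour at 37°C with heparinases I and III at 1.2 and 0.6 milliunits/mL, keeping matched mocks and confirming loss by immunostaining. Crucially, choose imaging settings on a digested sample, with a linear range spanning 0.1 to 5 times mock. Saturation could make your best option look useless. Bind equal vesicle doses at 4°C, then calculate exp(mean(ln(digested/mock))) from per-nucleus fluorescence over independent repeats.

If binding falls, increasing heparan sulfate is worth exploring. If it rises, pursue removal and screen collagen I and fibronectin as possible anchors.

Not every lab sees a barrier, so base the purchase on your own result. Check retention and uptake at 37°C separately.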